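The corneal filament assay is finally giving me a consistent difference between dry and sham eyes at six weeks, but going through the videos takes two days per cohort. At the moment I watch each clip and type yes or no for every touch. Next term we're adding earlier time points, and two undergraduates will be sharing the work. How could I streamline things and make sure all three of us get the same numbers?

I'd keep human scoring but watch only the touches. Log each one during recording with a foot pedal or keypress synchronized to the video, then have an ffmpeg script cut clips spanning contact and release, with coded, shuffled names. Score them in BORIS, which is free, using single keys for blink during pressure, on release, both, neither and unscorable.

Report pressure and release blinks separately, including at six weeks. Early after tear loss, rat eyes can blink less during pressure but often on release, so yes/no scoring could make a reduced response look like hypersensitivity.

Write down your rule, for example at least half closure starting during a one-second press or within half a second of release (pilot these timings), and fix the lighting and frame rate (120 fps is plenty).

Before term, have everyone independently score 100 old touches, discussing disagreements and repeating with fresh clips until kappa exceeds 0.8. Then double-score 15% to catch drift. Give each person a mix of groups and time points so scorer differences can't masquerade as a time course, and keep one person applying the filament.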